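Bathe a mouse nerve in 10 mM lidocaine, and it releases a signalling peptide by a process that needs two ion channels. At 30 mM, even nerves lacking both channels release it, partly by drawing on internal calcium stores. The channels now look dispensable, because the peptide carries no record of what set it free. Any product that can be made in two ways invites this mistake.

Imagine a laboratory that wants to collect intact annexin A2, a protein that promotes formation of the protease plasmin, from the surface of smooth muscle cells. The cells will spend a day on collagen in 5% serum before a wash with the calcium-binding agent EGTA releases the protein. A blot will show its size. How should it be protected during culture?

A shortened protein reveals little more about its maker than the peptide does. Plasmin, like the channels, is the known route, while serum may provide another. Inhibiting plasmin alone could then leave much of the harvest damaged, and suggest that plasmin was innocent. The nerve's second route can be avoided by lowering the dose, but less serum is no assured escape, since even 2% appears to matter.

In endothelial cells, which line blood vessels, a chymotrypsin-like enzyme, probably from serum, can do most of the trimming from 36 to about 33 kDa. Plasmin leaves a nearly identical fragment, and protection requires blocking both. Muscle cells need their own test. Strip them with EGTA, then culture them with 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin, alongside wells with each alone and with neither. Probe for the protein's C-terminal end, and adopt the treatment that leaves almost nothing below 36 kDa.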